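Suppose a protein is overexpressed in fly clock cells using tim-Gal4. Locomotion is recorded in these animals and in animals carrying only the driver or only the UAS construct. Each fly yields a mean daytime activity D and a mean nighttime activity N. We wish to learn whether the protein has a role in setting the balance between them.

Define I = (D − N)/(D + N) for each fly within one lighting condition. In a simple additive model with matched backgrounds, parental controls have mean index b. Overexpression adds two terms: a, from making a driven protein at all, and s, from this protein's particular properties. Thus:

I(test) − I(parental) = a + s.

Larger samples sharpen this sum without separating it. Nor do normal period and rhythm strength imply a = 0, since unrelated proteins under tim-Gal4 can move I while sparing both. The entire difference may be a.

We therefore need flies with mean b + a, which an unrelated protein under the same driver supplies:

I(unrelated) − I(parental) ≈ a

I(test) − I(unrelated) ≈ s.

The cancellation assumes similar burdens, so match copy number and preferably vector and insertion site, and use two proteins, such as β-galactosidase and luciferase. Record them alongside the test flies and all parental controls, since a has no known universal value. Infer specificity only when ANOVA with Tukey's test consistently separates the test protein from both unrelated proteins and its parental controls, beyond any differences among UAS-only lines.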